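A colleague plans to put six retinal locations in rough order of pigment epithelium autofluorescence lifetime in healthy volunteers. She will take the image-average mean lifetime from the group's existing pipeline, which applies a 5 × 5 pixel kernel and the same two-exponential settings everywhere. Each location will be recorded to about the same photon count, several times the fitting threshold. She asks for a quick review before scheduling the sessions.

Trouble would arise if some locations were fitted cell by cell, which gives longer mean lifetimes in this tissue than kernels do, or if some were much dimmer. Such offsets vary among labs and would need measuring on her own recordings. Here, however, every location gets identical processing and a similar, ample supply of photons. The two methods also track each other closely, so refitting by cell is unlikely to alter a rough ordering. She should keep the existing pipeline and sort the six locations by their image averages.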